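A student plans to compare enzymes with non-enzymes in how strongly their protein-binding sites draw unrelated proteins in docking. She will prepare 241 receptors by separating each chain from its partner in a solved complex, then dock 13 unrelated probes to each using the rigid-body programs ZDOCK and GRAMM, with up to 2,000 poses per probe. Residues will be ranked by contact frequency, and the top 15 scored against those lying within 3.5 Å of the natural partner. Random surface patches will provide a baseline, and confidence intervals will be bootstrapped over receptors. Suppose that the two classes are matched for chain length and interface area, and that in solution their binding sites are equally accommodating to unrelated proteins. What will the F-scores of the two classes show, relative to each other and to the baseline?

The two classes should have similar F-scores, with a difference indistinguishable from zero, and both should exceed the random-patch baseline. Natural binding sites tend to offer hydrophobic, readily packed surfaces that collect poses even from unrelated proteins, and here those sites are equally accommodating and matched in size.

Chains taken from complexes retain their bound shapes, which may raise the scores above those of unbound structures. To separate the classes, however, that advantage would have to be substantially larger in one of them. Both are prepared identically, and each site is moulded to its own partner, not to the 13 probes, so the comparison should hold.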